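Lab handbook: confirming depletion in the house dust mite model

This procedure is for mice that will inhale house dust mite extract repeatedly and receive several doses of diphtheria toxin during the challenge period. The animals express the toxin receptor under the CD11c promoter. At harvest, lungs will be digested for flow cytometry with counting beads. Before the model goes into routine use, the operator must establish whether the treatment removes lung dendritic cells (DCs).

Total DC counts can hide a working depletion. In Cd11c.DOG lung with fungal allergy, CD64+ inflammatory DCs rise during daily dosing and offset the loss of conventional DCs. This is not established for mite allergy, so check as follows.

1. Stain for XCR1, CD11b, Mgl2 and CD64 as well as MHCII and CD11c, because broad gates pool populations that can move in opposite directions.
2. Remove macrophages using MerTK and Siglec-F. Rejecting everything CD64+ would also remove inflammatory DCs.
3. Give wild-type mice identical extract and toxin, so that neither treatment alone explains a difference.
4. Record numbers and proportions of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs beside the total. This step matters most, since it exposes losses and gains.
5. Look for loss of cDC1s, plasmacytoid DCs and alveolar macrophages, which demonstrates toxin activity.

If cDC1s and alveolar macrophages remain, review toxin, dosing and genotype. If totals and subsets drop without a CD64+ gain, record an unmasked depletion. If conventional subsets drop while CD64+ DCs increase, pass the depletion and report both changes.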